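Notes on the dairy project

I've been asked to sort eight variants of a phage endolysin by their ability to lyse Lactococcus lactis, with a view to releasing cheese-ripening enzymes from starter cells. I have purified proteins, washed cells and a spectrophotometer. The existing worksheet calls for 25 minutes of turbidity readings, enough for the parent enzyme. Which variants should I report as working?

The parent's timing could mislead me. On pneumococci without reductant, Pal mutants lacking non-catalytic cysteines lag an hour or more and then lyse rapidly, while wild type starts immediately. That isn't established for Lactococcus, so I'll check one flat variant for three hours beside enzyme-free cells, at our usual dose and in our usual buffer. A late drop well below the control means the worksheet misses activity.

Meanwhile, I'll keep recording anything flat at 25 minutes. Completed curves get separate lag and maximal rate values. The rest I'll report as showing no lysis at that dose within the time recorded.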